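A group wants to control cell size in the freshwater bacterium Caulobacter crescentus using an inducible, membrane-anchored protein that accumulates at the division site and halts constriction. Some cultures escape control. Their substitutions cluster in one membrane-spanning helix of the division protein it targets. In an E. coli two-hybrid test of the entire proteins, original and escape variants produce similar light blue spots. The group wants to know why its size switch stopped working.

Two-hybrid colour arises when fusion proteins expressed in E. coli bring two adenylate cyclase fragments together and switch on a reporter. It is a qualitative sign of association outside the native division site.

**1. Do the matching spots show that the escape variants still recruit the inhibitor?**

No. Recruitment can disappear while full-length colour stays the same. Overexpression or extra contacts might contribute, but the cause and frequency are unknown, so Caulobacter needs its own check.

**2. What should the group do first?**

They should install each substitution at the native locus and score the fraction of independently marked rings holding fluorescent inhibitor, verifying fusion integrity and abundance. They should then repeat the two-hybrid with an inhibitor segment, keeping the entire protein for comparison. The segment must be stable and localize alone, but need not halt constriction.

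**3. Which outcomes distinguish the explanations?**

Lost localization, reduced segment binding and normal length without inhibitor together indicate impaired recruitment. Persistent localization or unusually short cells direct attention to tolerance or activation.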